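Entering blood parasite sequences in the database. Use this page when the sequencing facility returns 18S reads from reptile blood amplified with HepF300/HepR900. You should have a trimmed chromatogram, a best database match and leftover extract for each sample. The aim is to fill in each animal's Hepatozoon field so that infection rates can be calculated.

1. For any Schellackia or Lankesterella match, record that genus and set Hepatozoon to "undetermined." These primers favor eimeriorinids over their intended target, so even a perfect trace can conceal Hepatozoon.

2. Run hemogregarine-specific PCR or melt-curve qPCR on the leftover extract, because repeating the original reaction repeats its bias.

3. Accept a verified molecular positive or gamonts on a smear. Reserve "not detected" for a negative molecular retest, since smears overlook light infections.

4. Test known mixtures if co-infection matters, as the bias is only thinly documented.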